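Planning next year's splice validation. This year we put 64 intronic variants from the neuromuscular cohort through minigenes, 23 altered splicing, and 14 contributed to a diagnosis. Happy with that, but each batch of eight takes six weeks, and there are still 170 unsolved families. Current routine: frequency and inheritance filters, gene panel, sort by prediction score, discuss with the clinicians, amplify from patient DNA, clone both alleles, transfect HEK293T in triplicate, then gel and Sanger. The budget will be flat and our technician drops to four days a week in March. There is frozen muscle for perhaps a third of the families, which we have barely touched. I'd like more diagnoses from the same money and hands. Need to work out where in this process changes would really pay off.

My best move is to sequence RNA from the frozen muscle. Eight minigene batches already fill 48 weeks, whereas roughly 55 biopsies could reveal and demonstrate splice defects together, including ones my ranking misses.

- I'll check RNA quality and pilot twelve samples, favouring families with one recessive hit and including two known positives. Outsourced, stranded poly(A) sequencing at 50 to 100 million read pairs should do.
- If the positives show up, I'll expand as far as halving the minigenes will fund, adding FRASER and OUTRIDER at 30 to 50 samples. Allelic imbalance will help flag transcripts lost to decay.
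- Existing candidates with muscle can go straight to RT-PCR. Otherwise, I'll check GTEx for expression in blood or fibroblasts before cloning.
- Nine of our 23 positives didn't contribute to a diagnosis. I'll find out why, then only clone variants where a positive would change the report.
- Sorting by score can bury branch point variants, so I'll shortlist them separately with BPHunter and also flag new AGs between branch point and acceptor. Many will be harmless, so only those fitting phenotype and segregation get assay slots.
- For the remaining minigenes, I'll price synthesised inserts and try batches of sixteen with barcoded amplicon sequencing. Dropping triplicates would save little, since cloning is probably the bottleneck.

The freezer audit and extractions should happen before March, while we still have five technician days. If the RNA is degraded, I'll try ribosomal depletion before returning the money to minigenes.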